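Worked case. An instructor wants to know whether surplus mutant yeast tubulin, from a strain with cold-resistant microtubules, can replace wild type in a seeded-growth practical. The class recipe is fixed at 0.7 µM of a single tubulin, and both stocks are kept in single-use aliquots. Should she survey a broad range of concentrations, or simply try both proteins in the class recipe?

Damage from repeated thawing is no concern with single-use aliquots. The plan does, though, put a possibly stronger assembler into conditions devised for a weaker one. Such material can assemble away from its seeds, so an active tubulin mutant may look useless until it is diluted below the wild-type range or blended with wild type.

That may well happen here, but it cannot mislead her. She is asking only whether the mutant works in a fixed recipe, and fine growth at 0.2 µM would not change a failure at 0.7 µM.

She should take the second course. She runs both proteins at 0.7 µM under class conditions, repeats the test independently, and adopts the mutant if it reliably gives extensions that students can measure.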